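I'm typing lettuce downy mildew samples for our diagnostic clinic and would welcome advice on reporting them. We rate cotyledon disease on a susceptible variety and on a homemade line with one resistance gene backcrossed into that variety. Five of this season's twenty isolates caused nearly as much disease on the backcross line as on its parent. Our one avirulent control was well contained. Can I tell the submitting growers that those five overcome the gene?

Please report them as undetermined until you have tried an established differential that expresses the same gene strongly. In canola blackleg, some host backgrounds weaken resistance enough to make avirulent isolates appear virulent. Other avirulent isolates remain contained on those very plants, so one good control cannot validate a line. That evidence is narrow and may not carry over to lettuce, but you can check directly.

1. Obtain verified, homozygous seed of the strong differential, without additional resistance genes, and its closest susceptible counterpart.
2. Test all five isolates on these and your own pair, repeating wherever a susceptible host is not fully diseased.
3. Include several known avirulent isolates and a virulent one, and derive your thresholds from them.
4. Rate individual seedlings at your usual time and several days later, noting mixed reactions or fading resistance.

Report virulence if the validated differential approaches its susceptible counterpart. If it clearly resists, report avirulence, and stop relying on your homemade line for these calls.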